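At first glance, I would take two blank stains of a flagged blood culture as double proof that no yeast is there. Yet yeast can still grow from it, possibly because scarce or clumped cells miss the sampled drop. Changing the dye cannot repair a failure that comes before staining, and that should hold for any tests with a shared input.

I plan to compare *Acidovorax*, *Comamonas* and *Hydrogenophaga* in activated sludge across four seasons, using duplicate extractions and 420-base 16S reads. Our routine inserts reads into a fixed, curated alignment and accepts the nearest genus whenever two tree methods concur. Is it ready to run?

My confirmation also changes only the last stage, so earlier errors would reach both answers. The tree methods are the dyes and the alignment is the drop. I could credit a seasonal rise to the wrong genus.

That is just a suspicion for sludge, but the freshwater relatives give grounds for it: their curated tribe Lhab-A2 appears to mix *Limnohabitans* with a *Polaromonas*-related lineage.

So the routine needs a check. Fresh samples won't help, because my weak point is the reference. I will add near-full-length cultured sequences from every neighbouring genus, strip the gaps, and realign references and reads together in MAFFT. I will compare trees from both alignments, full-length and trimmed, and keep genus names only where the realigned groups survive the change in length.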